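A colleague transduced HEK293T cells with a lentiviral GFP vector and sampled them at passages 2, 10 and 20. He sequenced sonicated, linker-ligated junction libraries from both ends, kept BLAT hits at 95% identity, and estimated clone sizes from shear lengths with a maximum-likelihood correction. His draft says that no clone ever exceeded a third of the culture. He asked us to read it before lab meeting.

The draft's claim is not yet supported, because both analysis choices can hide a dominant clone.

The identity filter is the greater risk. Where this line differs from the reference beside an integration, nearly every read from that site can fail at once, leaving a plausible table of survivors. He should realign with BWA-MEM and drop the cutoff. Reads should instead have three exactly matching genomic bases after the vector, 60 or more aligned bases and, in repeats, high mapping quality. He should report ambiguous placements apart and merge positions within roughly seven bases.

Shear lengths also saturate, so a majority clone can look like half the culture or less despite correction. If his linkers carry unique molecular identifiers, he should divide each site's distinct identifiers by the total over sites. Otherwise, read fractions provide a useful check, subject to PCR bias.

Severe dropout appears uncommon and has been examined in just one line. He should test several clones of known copy number, plus a single-copy clone mixed at 50% and 75%, before fixing settings for all passages.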